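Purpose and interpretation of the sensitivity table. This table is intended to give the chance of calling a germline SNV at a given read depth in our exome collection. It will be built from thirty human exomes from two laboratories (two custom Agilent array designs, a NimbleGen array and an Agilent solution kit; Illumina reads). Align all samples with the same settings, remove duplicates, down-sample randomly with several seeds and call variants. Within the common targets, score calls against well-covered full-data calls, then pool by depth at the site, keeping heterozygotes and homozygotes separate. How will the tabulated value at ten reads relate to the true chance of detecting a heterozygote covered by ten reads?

Detection at ten reads depends mainly on how many carry the alternative allele. Because duplicates are removed first, random down-sampling closely mimics drawing ten independent molecules in a shallower run. If the caller needs about three alternative reads, binomial sampling gives roughly 95% detection with balanced alleles, or 90% if reference bias lowers the alternative fraction to 0.45. The down-sampled reads retain that bias, along with real base and mapping errors, so the table includes their effects.

The full-data calls are an imperfect standard, since variants missed even at high depth never enter the denominator. To shift the estimate much, these would have to be common, but they are a small fraction of SNVs in well-covered exome targets. The capture designs differ mainly in the depth they deliver to each site, which tabulating by site depth accounts for.

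The tabulated value at ten reads should therefore closely match the true chance of detecting a heterozygote at that depth in the common targets, roughly 90–95% depending on caller thresholds.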